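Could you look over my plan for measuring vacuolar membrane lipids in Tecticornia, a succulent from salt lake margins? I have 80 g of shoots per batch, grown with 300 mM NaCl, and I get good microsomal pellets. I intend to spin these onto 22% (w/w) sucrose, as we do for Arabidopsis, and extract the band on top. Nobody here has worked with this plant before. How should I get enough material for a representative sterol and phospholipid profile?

Spend the first batch finding where the tonoplast bands. In shoots of the related Salicornia bigelovii, it lies at an estimated 1.11–1.13 g/mL, or 26–31% sucrose, so most would pass through your layer. Your plant may differ, but if it behaves similarly, you would be profiling a small, possibly unrepresentative portion.

Match the homogenization buffer to sap osmolality with sucrose, and hold EDTA and magnesium constant between batches. Spin microsomes on a continuous 20–45% gradient at 100,000 × g for about 14 hours at 4°C. Take twelve equal fractions, read each on a refractometer, and blot equal volumes for V-ATPase, P-type H⁺-ATPase and PsbA. These identify tonoplast, plasma membrane and thylakoids, respectively.

For later batches, pour one step just lighter than the V-ATPase peak over another just denser, and harvest their interface. Judge the cut by its share of total V-ATPase as well as its enrichment. Before extracting lipids, check endoplasmic reticulum and mitochondrial markers too, since a deeper cut can bring in membranes that distort your profile.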